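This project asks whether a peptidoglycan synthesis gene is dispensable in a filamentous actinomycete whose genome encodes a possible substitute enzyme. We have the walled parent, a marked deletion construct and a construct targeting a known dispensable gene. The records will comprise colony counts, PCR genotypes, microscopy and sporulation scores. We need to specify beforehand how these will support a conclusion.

Recovery and growth will be analysed separately, because a wall mutant may be unrecoverable on a medium that supports it once established. Routine selection alone could therefore misclassify the gene as essential.

Both constructs will be selected at 30°C on routine agar and on L-phase medium (LPMA, 20% sucrose), with plates kept for two weeks. The LPMA arm will remain on LPMA through the second crossover and screening. A deletion will count only if it is marker-resistant, backbone-sensitive and free of intact copies by sensitive PCR, since these cells carry multiple chromosomes.

Confirmed mutants will move promptly to maltose-yeast extract agar, limiting selection for wall-free variants. Independent mutants will be compared with the parent after about seven days.

Hyphal growth after transfer will indicate dispensability, although suppressors remain possible. Recovery only on LPMA, with control deletions on both media, will indicate a medium effect. Failed controls will point to a technical problem. No mutants anywhere will leave essentiality unproven.

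The parallel arms are necessary because the precedent is qualitative and limited to Kitasatospora viridifaciens murG.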